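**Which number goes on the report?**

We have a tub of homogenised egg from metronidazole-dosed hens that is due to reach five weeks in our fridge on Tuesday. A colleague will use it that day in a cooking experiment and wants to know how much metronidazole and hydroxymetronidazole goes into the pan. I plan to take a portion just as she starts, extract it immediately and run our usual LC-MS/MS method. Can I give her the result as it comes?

**Best answer**

Yes. She wants to know what the tub contains on Tuesday, and that is exactly what you will measure.

Weeks of refrigeration cause trouble when someone uses the result to say what an egg held at collection. A month at 4 °C typically takes away more than half of the metronidazole and roughly three quarters of the metabolite, so that kind of question calls for prompt freezing or same-day extraction. Here, whatever has disappeared from the tub will also be absent from the pan. The loss is part of the answer, and adjusting for it would overstate her starting amount.

Mix the tub well, take your portion as she takes hers, and extract it with the normal internal standards and controls. Multiply each concentration by the mass of egg she uses to get the amount going in. If either compound is undetected, simply state that it is below the detection limit in that material. Give her the measured values, labelled with Tuesday's date.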